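When two mechanisms can deliver the same result, breaking either may tell you very little. Think of lamins, the proteins that weave a lining for the nucleus. Many also carry a greasy anchor that sticks to the membrane. A mutant that weaves badly can thus sit in exactly the right place, and you discover the fault when you take away its anchor too.

Now let's design an experiment.

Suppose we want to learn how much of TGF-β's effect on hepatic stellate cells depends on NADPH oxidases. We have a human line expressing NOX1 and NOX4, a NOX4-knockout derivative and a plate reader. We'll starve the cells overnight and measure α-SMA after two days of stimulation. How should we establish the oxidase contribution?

Read NOX4 for weaving, NOX1 for the anchor and α-SMA for position. Compare just those two lines, and you could score the contribution as zero when it is nearly everything.

Here is something lamins couldn't tell you. The knockout can lose its TGF-β-triggered peroxide rise and yet make more peroxide at rest, through NOX1. You won't see extra NOX1 expression. What increases is p22phox, the subunit both use. Results differ from lab to lab, so you must look for yourself.

Measure absolute H₂O₂ per mg protein per hour in both lines, stimulated and unstimulated. Blot the partner subunits. Then take away the anchor: silence NOX1 transiently in the knockout, verify that peroxide falls, and measure how much α-SMA induction goes with it.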